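How much can I trust a reading taken near the end? I've been reading about fly larvae raised on damp feed. One diet can overheat in the first days, probably from microbial activity, while another warms later. By harvest their temperatures agree, and nothing on the thermometer reveals their different histories.

Then there are genes tested for whether their induction needs new protein. With translation blocked, some transcripts fall behind and afterwards draw level, probably because of stress signalling and absent repressors. A late sample misclassifies them. The mechanisms differ, but both systems cover their own tracks.

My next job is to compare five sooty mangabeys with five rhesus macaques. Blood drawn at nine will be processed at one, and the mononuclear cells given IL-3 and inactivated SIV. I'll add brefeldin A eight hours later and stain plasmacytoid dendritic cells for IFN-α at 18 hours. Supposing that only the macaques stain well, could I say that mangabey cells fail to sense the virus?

I would be inferring a whole history from its last portion, by which time a fast response may have run its course. The two species are my two feeds, each on its own clock, and interferon exported before the block is the heat that has already escaped. One thing differs: in my reading, lateness hid a difference, whereas here it would exaggerate one. I could mistake brevity for an inability to respond.

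So I couldn't say it. Mangabey IFN-α mRNA is strongly induced at 2 hours and then falls, while macaque expression stays up. I'll add brefeldin A at 10 µg/mL at 2 hours in both species and leave the harvest at 18. Separately, a few hours' processing delay reportedly weakens mangabey cells, though evidence is thin, so I'll start isolation immediately. To describe duration, I'll collect unblocked cells for mRNA at 2, 4, 8 and 18 hours.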